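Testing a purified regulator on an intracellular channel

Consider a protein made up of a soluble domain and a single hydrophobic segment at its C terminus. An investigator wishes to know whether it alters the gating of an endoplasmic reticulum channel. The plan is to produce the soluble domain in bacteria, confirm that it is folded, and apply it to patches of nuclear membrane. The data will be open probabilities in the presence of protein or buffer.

Begin with the whole protein, because removing a tail anchor can conceal real regulation. Full-length Bcl-xL inhibits IP3R1 at 1 µM, but its anchorless form does not, despite being helical and more resistant to heat. Purified anchorless Bcl-2 inhibits the same channel. Neither good folding nor a relative's behavior therefore justifies a deletion. How the tail contributes is unknown, and other proteins and channels each need a direct comparison. For Bcl-xL, the procedure is as follows.

1. Produce residues 1–233 and a comparator lacking 209–233. Expression in E. coli, with an N-terminal His6 tag and nickel purification, is workable.

2. Establish that the tail survived, using intact mass or isoelectric focusing. Soluble bacterial protein is sometimes clipped while retaining its tag and looking normal by SDS-PAGE. The first alternatives to try are inclusion bodies and the nanodisc-inserted fraction from cell-free synthesis. These give full-length material whose channel activity still needs demonstrating.

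3. Test function away from the channel. Titrate 8–500 nM protein into dye-loaded liposomes with 100 nM Bax and 20 nM cBid or Bim. Divide release by that obtained without Bcl-xL. Intact protein halves it at roughly 20 nM, whereas the truncation needs micromolar amounts.

4. Record both constructs at equal doses alongside vehicle, with purified anchorless Bcl-2 as a positive control. Use 200 nM Ca²⁺, 5 mM ATP and 1 µM IP3, since 10 µM IP3 hides inhibition.

5. Repeat at a threshold dose of 100 nM IP3. Inhibition occurs here too, but this condition also checks for sensitization, which has been reported and remains disputed.

When both forms work equally well, the truncation is acceptable under the tested conditions. When neither works, review the liposome result, agonist level and positive control before excluding regulation. When only the complete protein works, adopt it, and withhold the word inactive from the truncation until higher doses have been tried.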